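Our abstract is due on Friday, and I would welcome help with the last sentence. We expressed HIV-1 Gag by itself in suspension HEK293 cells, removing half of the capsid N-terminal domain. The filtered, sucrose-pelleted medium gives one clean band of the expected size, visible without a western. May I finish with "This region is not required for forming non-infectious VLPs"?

That sentence could state the opposite of the truth. Even a clean, stainable band can come from Gag that never forms particles, possibly carried on cast-off membrane. For Friday, write: "The mutant is released in pelletable form, and its assembly remains untested."

Then fix mutant, full-length and empty-vector cultures at 48 hours for thin-section electron microscopy. Budding and free spheres of about 100 nm would justify your original ending. If only dense membrane patches appear, and imaging the pellet also reveals no shells, report the region as required under your conditions.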